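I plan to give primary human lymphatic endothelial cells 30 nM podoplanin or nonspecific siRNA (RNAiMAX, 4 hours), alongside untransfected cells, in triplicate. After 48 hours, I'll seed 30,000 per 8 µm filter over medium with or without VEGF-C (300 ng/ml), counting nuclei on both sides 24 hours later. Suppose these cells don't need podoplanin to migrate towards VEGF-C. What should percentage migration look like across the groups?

If podoplanin isn't needed, all three groups should behave alike, with modest migration over plain medium and a clear, similar rise over VEGF-C. Transfection may lower both siRNA groups a little, so the comparison that counts is podoplanin versus nonspecific siRNA.

Could the treatment strip VEGFR-3 or VEGFR-2 from the surface and mimic a requirement for podoplanin? Any effect of the lipid or RNA load would be shared by the nonspecific control, and the cells have about two days to recover from a four-hour exposure. A selective loss would need this particular sequence, or podoplanin depletion itself, to cut receptor levels substantially. Nothing here points to that, and 300 ng/ml is a generous dose, so a small dip would probably go unnoticed. Counting both sides also largely corrects for differences in attachment or cell number.

So I'd expect the knockdown cells to match the nonspecific controls within replicate scatter, both in basal percentage migration and in the increase with VEGF-C.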